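A treatment can change an indicator without changing what it supposedly indicates. In bacteria lacking certain export pumps, a gene used to signal iron starvation becomes more active. An envelope stress response is responsible, and other iron-regulated genes stay flat. Repetition only reproduces the misleading rise, whereas different indicators expose it.

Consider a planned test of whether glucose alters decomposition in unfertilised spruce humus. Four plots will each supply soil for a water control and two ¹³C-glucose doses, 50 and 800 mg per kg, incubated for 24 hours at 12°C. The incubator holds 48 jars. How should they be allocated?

Four gas jars per plot and treatment would fill the shelves, but would replicate a single indicator. Native CO₂, like the bacterial gene, answers to a second influence, probably the microbes' switch to burning sugar. Decomposition could appear, very precisely, to have slowed.

Glucose can lower native respiration in this soil while gross nitrogen mineralisation rises severalfold, so both need measuring. Give each of the twelve combinations one gas jar and three extraction jars, making 48. Add ¹⁵NH₄Cl to the extraction jars at 3 mg N per kg, and harvest at 0, 4 and 24 hours to follow the label's dilution. Compare each flux with its water control, using plots as replicates. Agreement strengthens a conclusion about decomposition, while less CO₂ with more mineralisation should be reported as decoupling.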